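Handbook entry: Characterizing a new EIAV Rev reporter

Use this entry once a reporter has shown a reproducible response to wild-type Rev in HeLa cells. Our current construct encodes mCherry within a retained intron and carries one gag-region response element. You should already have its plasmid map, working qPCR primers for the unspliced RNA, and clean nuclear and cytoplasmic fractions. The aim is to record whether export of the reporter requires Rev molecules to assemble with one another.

1. Choose a mutant that enters the nucleus, because this matters most. Do not use plain L95D. It loses nuclear localization along with multimerization, making even tolerant transcripts look dependent. Locate the residue by alignment, and build full-length L95D with an SV40 nuclear localization signal (NLS) just before the stop codon.

2. Add E109K if possible. It localizes normally, so its defects are easier to attribute, but it retains some self-association and can miss dependence. Use lysine, since alanine, aspartate and histidine leave activity intact and arginine has only a moderate effect.

3. Calculate the exported RNA's length, including the retained intron. Dependence tends to rise with length, but there is no universal cutoff. With the gag-region element, even a transcript of roughly a kilobase may be sensitive.

4. Validate the proteins in HeLa cells. Use immunofluorescence for localization and co-immunoprecipitation of differently tagged copies for self-association. This guidance rests on only two mutants, mostly overexpressed, so local checks matter.

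5. Include short and long Rev-dependent controls. The short one should remain active and the long one should be impaired. Losing both points to a general defect. If resources allow, include wild-type Rev with the same NLS to reveal effects of the fusion.

6. Run several Rev doses, with wild-type and no-Rev wells for every transcript. Measure cytoplasmic, nuclear and total RNA. Unexported RNA probably decays, so a cytoplasmic-to-nuclear ratio alone can understate a defect.

7. Score dependence when the reporter's deficit clearly exceeds the short control's. The NLS rescues localization only partly, so a small loss with L95D-NLS settles nothing. Preserved export does not establish that Rev works as a monomer.

8. File the conclusion under this exact construct, and retest if its length changes. To examine length deliberately, extend the RNA while keeping its protein product and single functional response element unchanged.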